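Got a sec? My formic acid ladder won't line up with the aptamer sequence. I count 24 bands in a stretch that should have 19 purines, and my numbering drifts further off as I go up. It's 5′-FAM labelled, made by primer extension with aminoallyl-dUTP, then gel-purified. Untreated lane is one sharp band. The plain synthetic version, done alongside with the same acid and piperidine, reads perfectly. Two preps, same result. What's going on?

You're most likely seeing the aminoallyl-dU positions. Unlike thymine, this base (X) cleaves with formic acid and piperidine, so read the ladder as A+G+X. Each extra band pushes your numbering one purine further towards the 3′ end, and the clean plain strand and sharp untreated lane argue against bad reagents or truncated product. Check whether that stretch has five Ts in its written sequence, outside the primer, and whether allowing a band at each restores the pattern.

If you need confirmation, an extension made with dTTP should lose the extras. Also run the modified strand with piperidine alone. Bands there mean those sites cleave without acid, but a clean lane doesn't rule out X bands in the ladder.

If the extras don't match the Ts, look for close doublets from incomplete elimination or partial reaction of the amines. Fresh 1 M piperidine for a full 30 minutes at 90 °C should collapse the former.

You needn't eliminate the bands to get your numbering. Anchor it on a distinctive cluster, since the shortest fragments may be lost, and run a denatured DMS ladder of the modified strand alongside. Expect X to cleave there too, so bands strong only with formic acid are A, and shared bands are G or X, told apart by the sequence. Use the X bands as extra landmarks, but leave them out of any protection scores. Don't read across from the plain ladder, because each aminoallyl group adds mass and positive charge, so the offset grows up the gel.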